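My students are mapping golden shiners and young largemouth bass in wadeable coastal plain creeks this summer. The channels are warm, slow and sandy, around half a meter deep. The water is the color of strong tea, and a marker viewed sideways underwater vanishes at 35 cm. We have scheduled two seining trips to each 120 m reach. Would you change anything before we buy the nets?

Best answer: Buy the nets. I would steer you toward snorkeling if you could see about a meter or more underwater, because small seines often miss shiners and bass that an observer would spot. Your marker vanishes at 35 cm, far short of that, so capture is appropriate. Seine each reach with equal effort on both trips, and write down clarity, depth, current and temperature. Nets also detect less in low clarity, so estimate detection with an occupancy model and schedule another trip if two leave a substantial chance of missing either species.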